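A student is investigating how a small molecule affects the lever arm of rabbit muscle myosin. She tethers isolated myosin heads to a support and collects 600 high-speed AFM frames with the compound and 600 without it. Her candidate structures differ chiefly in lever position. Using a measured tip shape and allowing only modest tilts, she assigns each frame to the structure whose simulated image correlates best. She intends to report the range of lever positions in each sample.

Question 1. What could a quick report of these assignments get wrong?

It could claim lever positions that the heads never adopted and overstate their flexibility. A head moves between scan lines, giving it a serrated outline. Because correlation treats all pixels alike, fitting the serrations can outweigh fitting the lever. Her tip measurement and tilt limits do nothing to remove them.

Question 2. How should she assign the frames?

She should train a network on simulated scans of moving heads. First, she runs molecular dynamics from points along the lever swing and defines clusters, ideally under 2 Å RMSD internally and over 3 Å apart. Thousands of snapshots supply clean images at her pixel size, with randomized placement, plausible orientation, tip radius (1–3 nm) and half-angle (5–30°).

The essential addition is a distorted twin of each image. Every line gets its own Gaussian departure from the starting pose, with standard deviations of 0.9 nm sideways, 2.5° in tilt and 5° in-plane, limited to 1.2 nm, 5° and 10°. She adds 0–0.3 nm white noise and adjusts the jitter generously to span the observed serration.

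She then trains a vision transformer to classify and denoise at least a million min–max-scaled images. Its loss is cross-entropy plus 100 times the mean squared error from the clean twin. Real frames are background-zeroed, centered, cropped and classified. Orientation comes last, from fitting only that state's central structure to the denoised frame.

Question 3. How can she judge the answers?

The approach has barely been tested experimentally, so she should challenge both it and her original fitting with distorted images from held-out trajectories, merging confused states. Real frames should show shape-preserving denoising, attention on the lever, reasonable tilts and populations consistent with independent data. High entropy, −Σp ln p across states, can reveal missing conformations, although distortion crossing the lever can still produce confident mistakes.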